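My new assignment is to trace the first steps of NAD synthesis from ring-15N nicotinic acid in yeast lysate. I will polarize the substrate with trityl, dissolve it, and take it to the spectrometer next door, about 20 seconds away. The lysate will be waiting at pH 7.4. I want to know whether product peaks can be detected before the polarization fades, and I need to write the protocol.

Most people would dissolve straight into the assay buffer, since that suits the enzymes. What stops me is the behavior of a close relative. In one dissolution setup at least, ring-15N nicotinamide arrives with no observable signal at pH 7.5–8, although its pKa is only about 3.4. D2O and a transfer magnet do not rescue it, whereas ordinary water at pH 12–13 does. The picture varies among labs, and nicotinic acid is a different compound. Its exposed ring nitrogen gives me a reason to test both routes before using any lysate.

1. I will prepare pH 13 medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, plus a neutral medium with the same EDTA.

2. I will dissolve about 50 mg of unpolarized sample in 4 mL of the basic medium and confirm pH 12–13. My substrate consumes base, so it may need extra NaOH.

3. Using that solution, I will find the acid dose that gives pH 7.4, starting near 10 μL of concentrated HCl per 500 μL and watching for overshoot.

4. I will polarize matched samples from one batch and dissolve one in each medium, using the same volume, route and delay.

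5. At the magnet, I will add the acid to the basic sample, shake hard for about 4 seconds and acquire at once. Nicotinamide loses around four-fifths of its polarization here, sometimes far more, so comparing before neutralization could mislead me.

6. I will compare the ring signals, measure both final pH values and repeat the pair if time allows.

If neutral transfer gives a usable signal that is at least as strong, I will keep the assay buffer. If base clearly wins and leaves enough signal to look for products, I will transfer in base and neutralize just before adding the substrate to the lysate.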